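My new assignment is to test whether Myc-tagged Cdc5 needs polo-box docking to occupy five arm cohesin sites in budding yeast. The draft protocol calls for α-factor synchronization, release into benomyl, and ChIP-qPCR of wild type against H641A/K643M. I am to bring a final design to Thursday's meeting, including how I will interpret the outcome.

As drafted, this would undersell docking. I should expect 50–70% of wild-type signal from that pincer allele, despite near-total reliance on the polo-box binding Scc1. To get close to zero I need W517F/V518A/L530A, and an untagged strain to define zero.

That allele won't keep cells growing, so I'll express it from the native promoter with endogenous CDC5 on a galactose promoter. Cells get 2 µM α-factor for 3 hours, then YPD plus α-factor for 30 minutes, then release into YPD with 80 µg/ml benomyl for 2–3 hours.

I lean towards leftover cleft contacts, including Trp517, as the reason the pincer mutant stays bound. Finding much less soluble triple mutant on my Western would move me towards instability as the reason for the difference, though equal bands would not vouch for folding.

Scc1-S183A/S194A/S195A/S219A/S220A gives me an independent check, since it displaces normal Cdc5. I'll confirm its chromosome binding too.

On Thursday I'll propose resting the conclusion on those two mutants, with H641A/K643M labelled as partial.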